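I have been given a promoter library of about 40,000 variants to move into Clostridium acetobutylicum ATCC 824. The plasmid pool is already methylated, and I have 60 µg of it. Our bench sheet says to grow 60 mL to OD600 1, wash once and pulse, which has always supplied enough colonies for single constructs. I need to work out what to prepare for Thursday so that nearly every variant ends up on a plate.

I will harvest at OD600 0.2–0.25. Our usual dense cells give only thousands of transformants per microgram, too few for comfortable coverage, whereas an early-harvest preparation may give millions. To replace the lost biomass, I will grow 320 mL, wash twice in ice-cold anaerobic sucrose-phosphate buffer and resuspend in 1.6 mL. I will add DMSO to 10%, which reportedly lets spare cells be frozen. The evidence is thin and other labs report mixed results, so I will compare both preparations using a methylated replicating plasmid before spending any library.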